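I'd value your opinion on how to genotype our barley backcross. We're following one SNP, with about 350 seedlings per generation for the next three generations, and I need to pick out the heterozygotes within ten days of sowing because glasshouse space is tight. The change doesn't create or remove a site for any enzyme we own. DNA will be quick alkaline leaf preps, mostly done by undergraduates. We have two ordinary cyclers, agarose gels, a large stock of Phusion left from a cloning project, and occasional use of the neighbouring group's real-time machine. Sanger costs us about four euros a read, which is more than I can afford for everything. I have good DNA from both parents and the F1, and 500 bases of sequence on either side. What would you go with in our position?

I'd use KASP or the similar PACE assay, run in your own cyclers and read on the neighbours' real-time machine. It tolerates crude DNA, spares the students 350 gel lanes, and needs only a few minutes of reading for each of four or five plates. Expect tens of cents per sample, though check the minimum order.

- Send the supplier your flanking sequence, marking any other parental differences, after checking it against the barley genome for close copies. Confirm the ROX level and that the plates fit both machines.
- Start with 10 µl reactions containing about 2 µl of neutralised, diluted prep. The usual programme is 15 minutes at 94°C, ten touchdown cycles from 61 to 55°C, then 26 cycles at 55°C. Read below 40°C, and add three cycles if the clusters are weak.
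- Validate before sowing, using the parents, the F1 and student-made leaf preps diluted 1:5, 1:10 and 1:20. Include both parents, the F1 and water on every plate.
- Sow in trays matching the plate layout, sample on day five or six, and read by day eight, leaving two days for repeats.

If you can't count on the machine that week, use allele-specific PCR on agarose. In a backcross you only need to detect the donor allele, so end one primer on the donor base, with a deliberate mismatch at the third base from the 3′ end. Include a larger control amplicon in each tube so that failed preps aren't scored as homozygotes. Buy hot-start Taq for this, because Phusion's proofreading can remove the discriminating base and make everything look heterozygous.

If neither assay discriminates, try dCAPS, where a mismatched primer creates a site in one allele, possibly for an enzyme you own. Use Taq there too, and allow for a digest and a 3% gel.

Whichever you choose, Sanger sequence the few plants you actually cross. Ten reads cost €40 and protect a whole generation.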